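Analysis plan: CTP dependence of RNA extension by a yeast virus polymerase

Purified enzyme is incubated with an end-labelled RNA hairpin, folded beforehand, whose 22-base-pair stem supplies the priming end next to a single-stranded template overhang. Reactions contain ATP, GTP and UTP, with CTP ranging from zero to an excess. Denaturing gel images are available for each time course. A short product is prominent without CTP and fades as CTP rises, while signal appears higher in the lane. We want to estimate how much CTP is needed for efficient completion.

A hasty analysis of the short band alone would report that CTP inhibits the enzyme, although that RNA is being extended into longer products.

An added nucleotide can cause real loss of priming when a polymerase holds a template end rigidly and a primer with only a few matches pairs beyond the incoming nucleotide site. The NTP matching that site probably outcompetes the poorly seated primer. Our priming end belongs to a preformed 22-base-pair stem, so that situation does not arise. We will keep the substrate and analyse the gels as an ordinary chase.

For each lane, we will subtract background and measure unextended hairpin, stalled product, intermediates and full-length RNA. The completed fraction will be full-length signal divided by their sum. We will check that signal lost from the stall is recovered in longer species, and that the stall lies just before the first position requiring CTP. We will then plot completed fraction against time at each concentration and report the lowest CTP concentration at which completion reaches its plateau, with uncertainty from replicates.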